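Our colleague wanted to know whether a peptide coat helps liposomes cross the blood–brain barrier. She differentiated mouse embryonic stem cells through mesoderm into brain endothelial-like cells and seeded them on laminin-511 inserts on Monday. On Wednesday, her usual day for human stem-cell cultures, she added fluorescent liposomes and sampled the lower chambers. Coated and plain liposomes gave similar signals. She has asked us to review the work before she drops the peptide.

Signal in the lower chamber comes from passage through cells plus leakage between them, and heavy leakage makes different cargoes look alike. Many human stem-cell barriers peak two days after seeding, but these mouse cells need about a week. Her Wednesday result therefore cannot rule out the peptide.

She should repeat the experiment on inserts coated with 80 µg/mL collagen IV and 20 µg/mL fibronectin, since laminin-511 can cost about half the resistance. She should change the medium daily, maintaining 10 µM retinoic acid, and track transendothelial electrical resistance as (reading − blank) × area. She can expect it to climb to roughly 350–400 Ω·cm². Transport belongs on that plateau, usually on day 7 or 8 and within days 5–10, using inserts at or above 300 Ω·cm².

That cutoff was used for antibodies, so she should check that her plain liposomes stay largely in the upper chamber. The timing rests on one cell line, and her own daily readings should settle the date.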